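A zebrafish biologist would naturally assume that a muscle fibre turning red has fused with a red precursor cell. But kill those precursors, wound the muscle, and existing fibres can briefly turn red, probably by taking up protein spilled from the dying cells. Counting them exaggerates the precursors' contribution to repair.

What is general here is that a marker can leave its maker and stay perfectly visible in a new home.

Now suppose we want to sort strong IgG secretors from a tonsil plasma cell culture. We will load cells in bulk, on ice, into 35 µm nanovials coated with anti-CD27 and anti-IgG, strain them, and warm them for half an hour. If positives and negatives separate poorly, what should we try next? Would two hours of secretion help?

Ask when the product could change hands. Wherever makers and receivers share a fluid, receivers can acquire signal that they never made. Our secretors correspond to the precursors, and other cells' nanovials to the injured fibres. IgG released during loading, even in the cold, lifts the negatives towards the positives, so we would sort some non-secretors.

The fish's borrowed colour fades, which lets you separate the cases by watching. Captured IgG stays put through washing, so we have to intercept it.

Try adding soluble, unconjugated anti-IgG, at about 25 µg/mL, to the cells before mixing. Rinse it away with cold buffer before warming, or it will intercept the real signal too. Against an unblocked tube, the negatives should drop while the bright population remains. And keep secretion to about 30 minutes, since two hours can saturate the nanovials and make moderate secretors look like strong ones.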